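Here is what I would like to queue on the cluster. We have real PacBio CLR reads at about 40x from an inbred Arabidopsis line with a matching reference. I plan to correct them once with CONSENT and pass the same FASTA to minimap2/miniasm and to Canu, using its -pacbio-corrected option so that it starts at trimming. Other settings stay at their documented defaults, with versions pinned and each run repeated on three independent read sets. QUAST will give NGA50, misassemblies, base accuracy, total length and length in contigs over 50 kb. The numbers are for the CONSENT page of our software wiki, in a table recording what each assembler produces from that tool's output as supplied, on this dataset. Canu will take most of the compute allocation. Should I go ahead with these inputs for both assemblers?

Canu's corrected-read mode expects fairly clean overlaps, so the main risk is that CONSENT leaves more error than those defaults tolerate. Canu could then miss overlaps, trim heavily and return a short or fragmented assembly. That would mislead if you were reporting the best Canu can do, or asking whether CONSENT improves on Canu's own correction. Your table, however, records what each assembler makes of CONSENT's output as supplied. A poor assembly would be a valid entry, whereas giving Canu raw reads or loosening its error threshold would change what the entry means.

Miniasm has no consensus step, so I would expect its base accuracy to stay close to that of the corrected reads, while Canu can improve on them by computing a consensus. The usual minimap2 settings for PacBio overlaps are also meant for noisier reads and may not be optimal here. Both are part of what someone following your wiki would get by handing that FASTA to these tools, so neither undermines the table.

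The evaluation could mislead if real differences from the reference were counted as errors, or if heterozygosity split the assembly graph. An inbred line with a matching reference largely removes both concerns. Correction and trimming may take coverage somewhat below 40x, but that should leave enough to assemble most of the genome outside the centromeres and ribosomal arrays. If either assembler does drop a lot of sequence, total length and length in contigs over 50 kb will show it, so a small assembly cannot look good merely by having few misassemblies. Three independent read sets will indicate how much depends on sampling, and pinned versions make the entries reproducible.

As for the allocation, Canu's result is half of what you are documenting, and you cannot infer it from miniasm's. Starting at trimming already skips its expensive correction stage.

I am confident that these inputs fit the question your table asks. Go ahead and queue both assemblers as planned.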